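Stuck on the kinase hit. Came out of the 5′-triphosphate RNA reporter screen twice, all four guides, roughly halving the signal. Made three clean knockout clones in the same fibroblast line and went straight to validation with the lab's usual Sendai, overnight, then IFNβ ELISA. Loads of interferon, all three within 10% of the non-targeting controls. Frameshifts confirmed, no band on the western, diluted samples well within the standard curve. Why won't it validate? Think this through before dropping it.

My best bet is that overnight Sendai masks a partial defect. Four guides scoring twice is good evidence, but you changed the stimulus and readout together. Wild-type Sendai can induce normal interferon in fibroblasts lacking a partial contributor, possibly because of its C and V antagonists, though how often is unknown. Strong infection plus interferon feedback could also erase a twofold difference. Being within the ELISA curve doesn't mean the cells weren't saturated.

First repeat the exact screen conditions in the clones, and measure IL-6 in leftover supernatants, since NF-κB can fail while interferon holds. Alongside, titrate triphosphate RNA (1 to 1,000 ng/ml) and Sendai (usual dose, 1:10, 1:100, 1:1,000), measuring IFNB1, NFKBIA and IRF7-dependent IFNα mRNAs at 4 and 8 hours. Add C- or V-deficient Sendai and, if available, Newcastle disease virus.

- If RNA and your usual Sendai both reveal an early or low-dose defect, it was probably saturation, so validate under those conditions.
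- If only your usual Sendai misses it, validate with the other stimuli.
- If only RNA reveals it, the kinase may affect delivery or be ligand specific. Labelled RNA will check uptake, and electroporation will bypass endosomal delivery.
- If the reporter drops but endogenous transcripts don't, it's probably a reporter effect, which you can check with a constitutive reporter.
- If nothing drops, the clones may have adapted. Test fresh knockout pools about a week after editing, or use siRNA.

Blocking IFNAR in a parallel set will help expose a defect hidden by feedback. Any reproducible phenotype then gets a rescue with wild-type and kinase-dead constructs, using a stimulus that revealed it.

I'd drop the hit only if acute loss also leaves early responses normal at submaximal doses, across stimuli and branches.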